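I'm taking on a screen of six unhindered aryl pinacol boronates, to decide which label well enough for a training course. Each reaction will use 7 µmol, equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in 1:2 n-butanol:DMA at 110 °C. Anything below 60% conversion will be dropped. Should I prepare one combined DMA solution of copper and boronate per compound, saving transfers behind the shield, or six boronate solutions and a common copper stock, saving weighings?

This looks like a matter of convenience, but it also fixes which reagents meet first. When a metal must collect two partners, one order of arrival can work much better than another. A screen built on the poorer order scores the handling along with the compounds.

The combined solutions would leave copper no interval with fluoride alone. That interval probably lets a copper–fluoride complex form and eases the boronate's reaction, though the mechanism isn't proven. Without it, conversion at this loading can be about halved, enough to push a perfectly good teaching substrate under my cutoff.

I'll take the separate solutions, and use them to pre-stir. Each portion of fluoride in 200 µL of n-butanol gets 100 µL of DMA containing about 4.9 mg of copper complex, followed by 5 minutes of stirring at room temperature. Only then does the boronate go in, in 300 µL of DMA, for 10 minutes of heating. I can't assume that all six will benefit equally, but none will be dropped or given a larger charge until it has been tried this way.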